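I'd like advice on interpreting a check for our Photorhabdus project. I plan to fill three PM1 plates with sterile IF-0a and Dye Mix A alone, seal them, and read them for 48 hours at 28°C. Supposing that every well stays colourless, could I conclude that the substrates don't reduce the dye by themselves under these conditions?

Evaporation is the usual concern over two days, but your plates are sealed.

A wholly blank plate does invite the question of whether its common fluid has silenced everything. IF-0a reportedly inhibits Photorhabdus growth and respiration, by an unknown mechanism, and tested strains also couldn't use inorganic nitrogen. Live profiling therefore calls for ammonium-free M9, with a little Casamino Acids for carbon plates or mannose for nitrogen plates.

Both difficulties need living cells, and your wells contain none. There is no respiration to suppress and nothing to starve. Run the check as written, and take colourless wells to mean that there is no detectable chemical reduction in that fluid over 48 hours at 28°C.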